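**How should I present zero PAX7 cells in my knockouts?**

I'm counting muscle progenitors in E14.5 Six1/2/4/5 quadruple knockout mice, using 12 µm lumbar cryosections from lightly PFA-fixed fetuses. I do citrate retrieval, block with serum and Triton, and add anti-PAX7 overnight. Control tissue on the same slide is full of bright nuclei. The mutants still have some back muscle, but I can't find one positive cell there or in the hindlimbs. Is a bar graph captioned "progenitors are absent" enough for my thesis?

**Accepted answer**

Your slides can't support that caption yet. SIX proteins act upstream of Pax7, so any remaining progenitors may contain much less of it. Sharing a slide ensures equal treatment, but dim cells can still fall below detection while controls shine. In this genotype, citrate and Triton can miss cells that cold acetone makes visible.

Take adjacent mutant sections through the back muscle. Skip the hindlimbs, which have no muscle without Six1 and Six4. Assign sections to citrate only, acetone only or both, with a no-primary control for each.

1. Rehydrate everything in PBS.
2. Heat the slides assigned citrate in pH 6 buffer at 95°C for 15 minutes, and let them cool for 20 minutes.
3. **Put the slides assigned acetone into it at −20°C for 10 minutes, then air-dry for 10 minutes.** This is the key change.
4. Block for 1–3 hours at room temperature in 5% horse serum with 0.5% Triton.
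5. Leave the primary antibody on overnight at 4°C.
6. Wash, add secondary for 45–60 minutes at room temperature, wash again and mount.

Judge the treatments by specific nuclear signal in the mutant, then run both genotypes with the winner. Do make the comparison, because the evidence for acetone is slim, its mechanism and the size of its benefit are unknown, and it can damage other epitopes and fluorescent reporters. Even the lower PAX7 per cell is an inference.

Next, stain for myosin and divide your counts by muscle area, since smaller muscles hold fewer cells anyway. Check MYOD and myogenin, or a lineage reporter, in case cells have differentiated or merely lost PAX7. Graph number and intensity separately, comparing brightness only between identically processed sections.

If you still get zero, confirm that the protocol detects mutant progenitors at an earlier age or another site. Until then, your caption should read "no PAX7-positive cells were detected under these conditions."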